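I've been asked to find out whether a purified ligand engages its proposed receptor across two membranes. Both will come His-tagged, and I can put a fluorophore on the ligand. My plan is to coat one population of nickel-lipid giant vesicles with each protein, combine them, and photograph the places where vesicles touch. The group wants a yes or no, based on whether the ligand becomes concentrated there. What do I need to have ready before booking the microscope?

If I just mix everything and report bright contacts, I could announce receptor binding when the receptor did nothing. Ligand vesicles will bump into one another too. Class I peptide-MHC that has been refolded, dye-labeled and His-tagged pulls Ni-NTA vesicles together and piles up between them all by itself, and commercial PD-L1 does the same. Plenty of similarly anchored proteins don't, so I can't predict mine or borrow someone else's clean control. Having no reputation for binding itself doesn't excuse it either.

So the first slide has to be my ligand with no receptor anywhere. I'll load it exactly as I would for the real experiment, since a thinner coat might behave differently, and I'll include a lipid dye. Next to it I want CD58 alone, to show me a negative, and CD2 vesicles with CD58 vesicles, to show that I can detect real binding.

For every pair I'll take three intensities: the contact, C, and the free membranes of the two vesicles, A and B. My score is C / (A + B). Using the sum matters, because two coated membranes lying together are already twice as bright as one, and this way that scores 1. I'll score the lipid channel too. If the ligand comes out above both the lipid dye and CD58 alone, it binds itself.

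I also need to know who is touching whom in the mixture. The receptor vesicles will get a lipid dye in a separate color, and I'll make a matching set with that color but no receptor.

If the ligand-only slide is clean, I'll go straight on with the assay. Otherwise I'll count only contacts between ligand vesicles and marked partners, and I'll keep the batch and answer yes if receptor-bearing partners give clearly more enrichment than empty ones.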